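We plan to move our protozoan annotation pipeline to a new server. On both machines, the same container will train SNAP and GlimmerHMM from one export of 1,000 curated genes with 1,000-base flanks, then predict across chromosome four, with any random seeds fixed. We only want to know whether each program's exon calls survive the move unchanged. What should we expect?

Feeding two programs one export would ordinarily make me cautious, since a shared default may lie near one's optimum and far from the other's. That is how acid-loving RNA polymerases get overlooked in the alkaline buffer made for the standard enzyme. In gene finding, flank length can weigh as heavily as training set size, so accuracy comparisons need it tuned per program. SNAP can give up ten exon points at your length, while GlimmerHMM does fine.

To mislead you, though, that penalty must fall unevenly on the things compared. You are comparing each program with itself on identical input, so any loss appears on both machines.

Expect matching predictions, and use your existing export. Sort each program's output, then compare exon coordinates and strands between servers. If they agree, accept the move, and if they don't, examine the transferred files and computing environment.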